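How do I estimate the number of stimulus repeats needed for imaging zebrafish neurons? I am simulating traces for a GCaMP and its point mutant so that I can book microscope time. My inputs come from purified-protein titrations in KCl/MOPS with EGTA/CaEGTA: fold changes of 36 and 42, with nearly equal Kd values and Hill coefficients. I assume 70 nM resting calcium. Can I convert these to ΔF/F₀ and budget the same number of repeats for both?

A direct conversion could overstate both signals and wrongly assign the sensors equal recording time. Your buffer has no magnesium. In cytosol, Mg²⁺ can multiply the calcium-free fluorescence severalfold while the ceiling stays fixed, and a point mutant may suffer far more or less than its parent. Including resting calcium does not repair this.

First, repeat the titrations at cytosolic pH with 1 mM free Mg²⁺, calculating free ions with chelation included. Obtain new values of R (saturated over calcium-free fluorescence), Kd and the Hill coefficient n. Measure kinetics there too if your events are brief.

Next, compute θ = cⁿ/(Kdⁿ + cⁿ) at c = 70 nM. The largest possible ΔF/F₀ is R/[1 + (R − 1)θ] − 1, and small transients will give less.

Finally, put measured brightness into your noise model, since a wider range can come with fewer photons. With independent noise, halving the single-trial signal-to-noise ratio quadruples the repeats required. Magnesium data exist for few sensors and gains vary between cell types, so run a pilot in your neurons before booking.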